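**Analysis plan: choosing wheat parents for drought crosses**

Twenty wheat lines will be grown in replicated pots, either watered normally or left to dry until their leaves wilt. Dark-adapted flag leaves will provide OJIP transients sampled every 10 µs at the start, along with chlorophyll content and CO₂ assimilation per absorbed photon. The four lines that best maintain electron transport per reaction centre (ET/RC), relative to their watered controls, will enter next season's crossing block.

Rankings will be calculated with and without a connectivity correction. Standard ET/RC assumes that photosystem II units exchange no excitation, and it runs low when they do. Wilting can sharply reduce this exchange, so a line may appear to maintain transport simply because its stressed leaves are underestimated less than its controls.

Each trace will supply F50, F100 and F300 (times in µs), FJ (2 ms) and Fm (maximum) for these calculations:

- VJ = (FJ − F50)/(Fm − F50)
- M0 = 4(F300 − F50)/(Fm − F50)
- Standard ET/RC = (M0/VJ)(1 − VJ)
- W = (F100 − F50)/(FJ − F50)
- WE = 1 − [(FJ − F300)/(FJ − F50)]^(1/5)
- C = (WE − W)/[VJ × W × (1 − WE)]
- Corrected ET/RC = standard ET/RC × (1 + C)

We will review negative or extreme C values and correct individual traces before forming drought-to-control ratios. Lines reaching the top four in both rankings will advance. Because the correction is a debated model with narrow support, lines favoured by only one ranking will be labelled model-dependent, and chlorophyll and assimilation data will decide the remaining places.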